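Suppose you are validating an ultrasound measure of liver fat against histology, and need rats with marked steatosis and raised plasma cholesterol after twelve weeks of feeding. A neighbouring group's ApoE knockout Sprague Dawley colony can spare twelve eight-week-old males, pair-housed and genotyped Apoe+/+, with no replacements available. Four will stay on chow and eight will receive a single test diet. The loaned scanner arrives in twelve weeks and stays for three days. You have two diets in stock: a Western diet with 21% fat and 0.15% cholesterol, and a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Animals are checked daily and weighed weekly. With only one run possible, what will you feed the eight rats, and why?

These rats come from a knockout colony, but they are Apoe+/+, so I am feeding ordinary Sprague Dawley males with intact remnant clearance. Such rats readily turn surplus cholesterol into bile acids, and the diet has to outrun that disposal within 84 days.

At about 20 g of food daily, the Western diet supplies 30 mg of cholesterol. That is comparable to a rat's own daily turnover, so reduced synthesis and increased bile acid output should offset much of it. The fat would probably produce some steatosis, but I would expect it to be mild and uneven, with little rise in plasma cholesterol.

The Paigen diet supplies about 250 mg of cholesterol and 100 mg of cholic acid daily. Cholate improves absorption and restrains conversion to bile acids, so input rises while the main exit narrows. Retaining just 5% of the roughly 20 g eaten would put a gram of cholesterol into a liver of 20 to 25 g, before counting triglyceride. Storage should win within several weeks, well ahead of the scanner's arrival.

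Cholate does raise concerns. Gallstones trouble mice on this diet, but rats have no gallbladder, so that carries little weight here. Poor palatability could slow growth, although 0.5% is usually tolerated and the daily checks and weekly weights should reveal trouble. Inflammation and early fibrosis could affect the ultrasound signal, but I expect abundant lipid droplets to dominate at twelve weeks, and histology will show any injury. The lipid will be richer in cholesteryl ester than in typical human fatty liver, which matters less for comparing imaging with histology than it would for studying metabolism. None of these outweighs the risk of scanning eight nearly normal livers.

I will feed all eight the Paigen diet. I will blend it with chow over the first few days to protect intake, and measure plasma cholesterol against the controls at week four to confirm the response. I am confident that cholesterol will rise, and fairly confident that most of the eight will have marked steatosis on scanning day.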